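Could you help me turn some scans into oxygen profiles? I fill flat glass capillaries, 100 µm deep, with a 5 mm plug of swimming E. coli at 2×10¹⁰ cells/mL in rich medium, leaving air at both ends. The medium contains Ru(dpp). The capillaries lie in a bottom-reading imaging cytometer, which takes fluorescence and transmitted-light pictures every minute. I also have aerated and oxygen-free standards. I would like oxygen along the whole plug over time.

First decide which stretch of the plug can be read. Where oxygen runs out, E. coli stop swimming and sink onto the wall your cytometer looks through. That sediment dims the dye, which reads as extra oxygen. Mixed standards have no sediment, so matching their density will not reliably help.

1. Estimate penetration as L = √(D·c_sat/(k·n)), using oxygen diffusivity, solubility, uptake per cell and cell density. Yours is roughly 200 µm, so most of the plug should become anoxic.
2. At every time point, outline the dense middle in transmitted light. Confirm on a microscope that its cells are immotile.
3. Mask that stretch and label it "inferred anoxic".
4. In the swimming zones only, average background-corrected fluorescence by distance from each meniscus, flagging any dense band there.
5. If your calibration follows linear Stern–Volmer quenching, use c/c_sat = (F₀/F − 1)/(F₀ − 1), where F = I/I_air and F₀ is its oxygen-free value. Otherwise, use an empirical curve.

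Both profiles should approach zero at the mask. Measuring inside it would require something like lifetime imaging.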